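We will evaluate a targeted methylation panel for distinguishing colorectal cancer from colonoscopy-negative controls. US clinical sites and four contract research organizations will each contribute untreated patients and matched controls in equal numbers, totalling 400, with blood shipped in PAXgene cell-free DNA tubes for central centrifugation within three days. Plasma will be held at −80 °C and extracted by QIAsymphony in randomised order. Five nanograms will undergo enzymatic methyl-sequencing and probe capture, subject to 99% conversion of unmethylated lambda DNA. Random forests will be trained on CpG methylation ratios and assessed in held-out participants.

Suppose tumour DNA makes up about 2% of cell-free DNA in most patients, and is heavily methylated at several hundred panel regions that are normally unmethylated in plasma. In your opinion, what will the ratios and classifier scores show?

Your ratios will reflect a mixture. If tumour DNA is 2% of the total and roughly 80–100% methylated at these regions, it adds about 1.6–2 percentage points to a nearly unmethylated background.

The first question is whether that survives sampling and conversion error. Five nanograms is about 1,500 haploid genomes, giving about 30 tumour copies per locus before losses. If you recover roughly a few hundred unique molecules, only a handful will come from tumour, so individual CpGs will be noisy. Your conversion threshold also permits up to 1% apparent methylation. However, that background affects both groups, and several hundred regions together supply on the order of a thousand tumour molecules or more. To erase the separation, background would have to vary between samples by about as much as the signal, which the lambda threshold largely prevents.

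Differences in handling between sites could release leukocyte DNA or shift profiles. To mimic cancer, though, they would need to track diagnosis, and each source contributes equal numbers of cases and matched controls, with central processing and randomised extraction. Leukocyte DNA is also largely unmethylated at these regions, so it would dilute the signal rather than create it. Even halving the signal would require doubling total DNA, which is unlikely to be common in stabilising tubes spun within three days. I would expect a little extra scatter from this.

I expect controls to sit near background, roughly 0–1%, and most patients about two points higher, at roughly 2–3%, consistently across the informative regions. Single sites will overlap, but the random forest should combine them into clearly higher scores for most held-out patients, with strong discrimination. Missed cases should be mainly those shedding much less than 2% tumour DNA. The scores will reflect confidence in the classification rather than tumour fraction, and performance in a screening population with smaller tumours may be lower.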